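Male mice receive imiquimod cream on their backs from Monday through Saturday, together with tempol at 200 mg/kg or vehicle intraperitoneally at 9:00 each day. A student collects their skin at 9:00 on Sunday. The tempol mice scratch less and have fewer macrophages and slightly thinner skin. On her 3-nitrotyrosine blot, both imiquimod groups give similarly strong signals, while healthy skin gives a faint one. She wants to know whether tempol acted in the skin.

**Question 1. Does the blot show that tempol was inactive?**

No. It describes the skin 24 hours after a short-acting drug. In this model, tempol reduces 3-nitrotyrosine within 30 minutes, but the signal climbs back by the next day, even when inflammation has eased. The blot therefore cannot be read as a summary of the week's protection. Rapid turnover of nitrated proteins, followed by fresh nitration, could explain the rebound, but that mechanism has not been tested.

**Question 2. How should she repeat the experiment?**

Above all, she should take skin about 30 minutes after a dose. On Sunday, she can record scratching and thickness first and then give one more injection. If a dissection takes ten minutes, she injects mice at 9:00, 9:10 and 9:20 and euthanizes them at 9:30, 9:40 and 9:50. Vehicle mice are interspersed, with the time since the last cream matched between groups. If the added dose might affect her other assays, she should instead harvest a separate cohort after Saturday's injection. To examine persistence, she keeps additional tempol and vehicle mice for a 24-hour collection.

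She snap-freezes each piece of skin immediately, homogenizes it in 2% SDS buffer with protease inhibitors and loads about 50 µg of protein. For each mouse, she calculates total lane intensity divided by GAPDH intensity. She confirms that the diseased vehicle value exceeds the healthy value, then compares treatments at each time.

**Question 3. What could she claim if only the early samples show a reduction?**

She could claim that tempol transiently suppresses skin protein nitration, measured 30 minutes after injection. This would fit with less peroxynitrite without proving which agent caused the nitration. The time course is poorly characterized, so she would need additional collection times to say when suppression peaks or how long it lasts.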